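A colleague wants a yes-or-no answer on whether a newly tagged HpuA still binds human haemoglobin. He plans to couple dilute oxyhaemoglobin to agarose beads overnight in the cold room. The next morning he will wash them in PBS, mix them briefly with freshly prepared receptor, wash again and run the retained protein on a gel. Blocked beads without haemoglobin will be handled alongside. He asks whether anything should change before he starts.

The plan is sound in plain PBS. The overnight step deserves a moment's thought, because millimolar oxyhaemoglobin and HpuA can stop binding when both are dialysed until the next day without reductant, as in routine preparation for calorimetry. Here, the only protein left overnight is dilute haemoglobin being coupled to beads, and that retains enough activity for a qualitative pull-down. The receptor arrives fresh and is exposed only briefly. There is no need for β-mercaptoethanol.

His control is also the right one, since it will show whether the tagged receptor sticks to the support itself. He should use equal bead volumes and equal amounts of receptor in the two tubes, wash them identically, and run a sample of the input beside the eluates. A receptor band that is clearly stronger with haemoglobin beads than with control beads will answer his question. He is not trying to extract an affinity, so he does not need every immobilised molecule to be active.

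I recommend that he carry out the experiment as written.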